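A tag-only transfection is meant to show how well cells survive without the toxic protein under study. However, expressing even a fluorescent tag can kill cells with poor protein quality control, probably through general stress. Dividing by this damaged baseline conceals their vulnerability.

Likewise, a nature video is meant to provide a neutral comparison for procedures that induce detachment. Watched alone in dim light, it raises detachment itself, making the procedure look weaker. Each control travels in the same direction as the treatment.

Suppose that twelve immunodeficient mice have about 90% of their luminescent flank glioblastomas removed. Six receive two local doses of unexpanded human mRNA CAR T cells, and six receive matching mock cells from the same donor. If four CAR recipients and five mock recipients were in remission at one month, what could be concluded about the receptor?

Again, the only baseline is an intervention that might deliver the outcome unaided.

| Comparator | Its own effect | What is obscured |
|---|---|---|
| Tag | Kills cells | Vulnerability |
| Video | Raises detachment | The induction's effect |
| Mock T cells | Clear residual tumor | CAR benefit |

Calling the receptor useless or harmful would be unjustified. Under these conditions, unexpanded mock cells can cure roughly 80–100% of mice, although the estimate is thinly supported. Alloreactivity and high local effector-to-target ratios are possible explanations.

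Unlike the video, this control cannot simply be replaced, since beating saline would not demonstrate CAR activity. Change the measurement instead:

- Make tumor burden during days 2–8 primary and late remission secondary.
- Image after resection and every two days, comparing changes in log signal.
- Consider expanding cells for five days to reduce background remission.
- If the cells stay unexpanded, verify the early window in a pilot.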